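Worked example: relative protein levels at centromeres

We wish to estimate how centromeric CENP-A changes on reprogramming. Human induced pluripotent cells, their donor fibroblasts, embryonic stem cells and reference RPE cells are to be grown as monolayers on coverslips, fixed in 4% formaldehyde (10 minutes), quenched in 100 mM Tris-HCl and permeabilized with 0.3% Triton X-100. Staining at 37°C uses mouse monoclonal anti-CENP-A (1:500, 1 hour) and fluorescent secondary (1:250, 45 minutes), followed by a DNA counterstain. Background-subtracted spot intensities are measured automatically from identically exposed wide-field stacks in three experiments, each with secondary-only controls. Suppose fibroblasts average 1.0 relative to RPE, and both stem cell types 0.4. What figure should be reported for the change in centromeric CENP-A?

The relevant comparison is between the induced pluripotent cells and their donor fibroblasts, with RPE serving as a common scale. The ratio is 0.4 divided by 1.0, and the question is whether that intensity ratio fairly represents protein at centromeres.

One possibility is that the antibody reaches CENP-A less readily in stem cells, which secondary-only controls would not reveal. To explain the result entirely, however, 60% of otherwise detectable epitopes would have to be hidden in both stem cell types. These are identically and briefly fixed monolayers, permeabilized with ample detergent, and pluripotent chromatin is generally no more compact than that of fibroblasts. Masking common to all the cells cancels in the ratio. A modest difference is possible, but nothing here suggests a 2.5-fold one.

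Cell cycle distribution also deserves a look, because stem cells spend less time in G1 and CENP-A is shared between sister centromeres at replication. Sisters remain unresolved for much of interphase, though, so their combined spot retains the same amount. Even resolving every pair in the stem cells and none in the fibroblasts would only lower the ratio to 0.5, and the realistic effect is much smaller.

Finally, rounder stem cell nuclei may add out-of-focus haze. Stacks and background subtraction largely deal with this, and a few extra micrometres of depth should not remove over half the signal.

The figure to report is therefore a reduction of about 60% in centromeric CENP-A on reprogramming, to roughly 40% of the donor fibroblast level, or 2.5-fold lower, as measured by immunofluorescence. The matching embryonic stem cell value supports this being a feature of the pluripotent state. The figure describes the average amount per centromere and does not measure total cellular CENP-A.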